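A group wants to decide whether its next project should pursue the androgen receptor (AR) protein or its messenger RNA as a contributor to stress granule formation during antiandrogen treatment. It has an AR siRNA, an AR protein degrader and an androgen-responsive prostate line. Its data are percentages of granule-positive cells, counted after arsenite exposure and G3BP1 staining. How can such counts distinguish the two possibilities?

Suppose a cell assembles granules once stress exceeds a threshold, and does so after a lag. The measured percentage then counts cells that are above threshold and whose lag has ended by fixation.

Enzalutamide lowers the threshold. Hence there is a dose, near 20 µM arsenite, at which only pretreated cells respond. A half-maximal dose in vehicle cells necessarily overshoots it. Instead, titrate 0, 10, 20, 50 and 100 µM for an hour in control-siRNA cells, after 24 hours of 10 µM enzalutamide or vehicle. Take the lowest dose at which only the combination gives clear granules.

AR knockdown lengthens the lag. The gap, control percentage minus knockdown percentage, therefore opens at 30–60 minutes and closes around 75. Above about 100 µM it disappears, probably because stress overwhelms AR's supporting role. Harsh or late measurements thus make both reagents look inert.

It follows that siRNA and degrader must be compared under the mild combination at those three times. A delay with siRNA alone, despite thorough protein degradation that spares the mRNA, implicates the transcript. The window has narrow support, so confirm it with another siRNA.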